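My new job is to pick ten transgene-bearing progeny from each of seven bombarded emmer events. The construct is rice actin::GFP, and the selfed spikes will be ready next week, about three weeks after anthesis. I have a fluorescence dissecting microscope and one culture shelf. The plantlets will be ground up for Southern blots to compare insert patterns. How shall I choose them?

Sorting on endosperm would be quickest, but it means judging a plant by a different tissue, and two tissues can share DNA without sharing its activity. In bombarded wheat about a tenth of glowing endosperms give dark seedlings, and in some events they all do. If I needed expression, I'd have to compare the tissues for every event, however neat its 3:1 ratio.

But a Southern blot detects DNA. Endosperm and embryo normally inherit the same inserts, and a silent copy hybridises just as an active one does. Some of my plantlets may well be dark, and they'll be just as useful.

I'll take grains with fluorescent endosperm, grow ten plantlets per event from their embryos, and extract DNA from them all.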